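A DNA fragment 190 bases long can add a phantom species to an Arctic plankton count. Primers regarded as specific to one diatom genus also amplify a cold-water diatom from another, and its product is just the size to pass unnoticed. Sequencing exposes it.

Mouse geneticists face something similar. A tool for deleting genes in the kidney can also act in the spine, even when a leg bone tests negative. Crooked vertebrae blamed on the kidney possibly arise on the spot. Both tools earned their reputations from an incomplete search.

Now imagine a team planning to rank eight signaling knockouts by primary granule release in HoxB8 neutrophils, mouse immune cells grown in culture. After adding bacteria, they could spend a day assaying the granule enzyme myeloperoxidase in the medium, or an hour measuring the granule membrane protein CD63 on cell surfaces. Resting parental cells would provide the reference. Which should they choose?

The quick route takes a label's exclusivity on trust, and whatever shares a label gets counted under its name. Like the second diatom or the spine, other vesicles fall within CD63's reach. Probably because of them, roughly half the signal can linger when enzyme release has stopped. Evidence is sparse, but the discrepancy differs between pathways, so the strongest block could land in midtable.

The team should take the longer day and rank on myeloperoxidase, averaging at least three independent experiments and excluding dying cultures, which leak it. CD63 can be reported alongside. They should also change their reference, because disturbed kinase signaling can lower CD63 before any bacteria arrive. Every knockout needs unstimulated wells of its own, to be subtracted from its stimulated readings.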